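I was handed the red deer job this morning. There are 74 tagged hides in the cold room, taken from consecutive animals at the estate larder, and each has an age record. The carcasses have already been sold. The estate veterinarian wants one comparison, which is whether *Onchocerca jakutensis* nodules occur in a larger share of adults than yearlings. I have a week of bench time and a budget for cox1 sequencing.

A rushed verdict of "no carcasses, no answer" would throw away perfectly good material. I would need carcasses if I were asked which species dominates, or whether *O. flexuosa* occurs here, because its nodules usually stay behind in the back fascia when the skin comes off. But the veterinarian is asking only about *O. jakutensis* nodules, and those adhere to the hide. I have the right tissue, and the animals were not picked for looking infected.

So I will do the ordinary survey. I will spread each hide flesh side up and search all of it, taking extra care over the lower back and thighs. I will log each nodule by tag and region, then confirm the species by morphology and cox1, since being on a hide does not identify a worm.

A deer counts as positive if it has at least one confirmed nodule. I will calculate positives over animals examined for each age class, add binomial confidence intervals, and compare the classes with Fisher's exact test. I can start this afternoon.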